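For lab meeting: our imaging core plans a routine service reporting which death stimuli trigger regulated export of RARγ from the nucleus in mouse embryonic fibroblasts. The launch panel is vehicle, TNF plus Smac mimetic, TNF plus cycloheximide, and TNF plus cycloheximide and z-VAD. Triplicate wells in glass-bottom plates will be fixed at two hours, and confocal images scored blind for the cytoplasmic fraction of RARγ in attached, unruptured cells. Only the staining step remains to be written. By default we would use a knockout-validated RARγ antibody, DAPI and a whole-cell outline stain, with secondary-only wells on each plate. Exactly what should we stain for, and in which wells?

Your default stains establish where RARγ is. Knockout validation covers specificity, secondary-only wells cover background, and DAPI with the outline defines the compartments. Reporting regulated export, however, also assumes that the nucleus still retains the proteins it should.

An attached, unruptured cell does not guarantee that. Caspases cleave nuclear pore components and lamins, and nuclei can become leaky well before the plasma membrane fails. TNF with either Smac mimetic or cycloheximide can activate caspases within two hours, so RARγ, at about 50 kDa, could simply escape and be scored as exported. Normal DAPI morphology would not exclude early leakage. Nor does the z-VAD arm settle it: losing the signal fits either caspase-dependent export or caspase-dependent damage, and z-VAD can divert these cells into necroptosis. Cleaved caspase-3 staining would likewise identify a pathway without testing the barrier.

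You need a second nuclear protein that would escape through the same leak, measured in the same cell. Histones and lamins are unsuitable because they stay anchored, and HMGB1 undergoes regulated release of its own. PCNA is a reasonable candidate, being largely soluble outside S phase, with a trimer close in size to an RAR–RXR dimer. Its suitability in your cells is my guess, so confirm once before launch that it is nuclear in vehicle and redistributes in overtly apoptotic, unruptured cells.

Without that marker, the service risks reporting nuclear damage as export. Stain every well of all four conditions, including vehicle, for RARγ, DAPI, the cell outline and the soluble nuclear marker, using primaries from different species and formaldehyde fixation without pre-extraction. Keep your secondary-only wells on each plate, now with both secondaries. Report redistribution as consistent with regulated export only where RARγ moves and the marker stays nuclear, and report cells in which both move as leaky.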